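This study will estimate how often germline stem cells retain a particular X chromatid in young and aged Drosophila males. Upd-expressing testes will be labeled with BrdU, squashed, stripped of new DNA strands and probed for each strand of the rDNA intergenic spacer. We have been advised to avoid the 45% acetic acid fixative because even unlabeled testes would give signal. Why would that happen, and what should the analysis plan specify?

**Rationale.** In such squashes, 45% acetic acid/2.2% formaldehyde produces hybridization signal in the absence of BrdU. Support for this is informal bench observation, with no measured comparison behind it. The cause is unsettled. One possibility is that strong acid breaks DNA, giving exonuclease III entry to either strand. Another is that acid partly unwinds lightly crosslinked chromatin, so that probes bind with no digestion. Lowering the acid and raising the formaldehyde would probably help under both explanations, so the design does not depend on choosing between them.

**Outcome.** For each age, we will report the fraction of scorable divisions in which the stem cell retains a given parental strand, with a confidence interval. Signal alone will not be accepted as evidence that the BrdU strand was removed, and the frequency of signal in unlabeled controls will be reported beside each estimate.

**Eligible material.** Both age groups will be fixed in 13% acetic acid/4% formaldehyde for 4–5 minutes, which yields scorable sister-specific signals. The age comparison will use only these slides, each batch processed together with BrdU-free testes.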